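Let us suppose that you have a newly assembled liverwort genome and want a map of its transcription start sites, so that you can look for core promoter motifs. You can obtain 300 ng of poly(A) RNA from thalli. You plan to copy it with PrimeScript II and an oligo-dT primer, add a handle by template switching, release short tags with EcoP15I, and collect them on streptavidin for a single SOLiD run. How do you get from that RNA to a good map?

Put 5′ biotin-TEG on both the oligo-dT primer and the template-switching oligo, which I will call the TSO. Your motif search depends on your start sites, and those depend on having enough real tags, especially at weak promoters.

Most of you would label just the TSO, since the beads are meant to catch 5′ ends. Do that, and you should expect some of your run to go on byproducts containing the oligo-dT primer's sequence. Biotin-TEG on the primer suppresses them. We know this from work at the bench, and the reason is still open.

Here is the procedure. Your primer has an EcoP15I site and a 20-base oligo-dT stretch. Your TSO is a DNA/RNA oligo with its own PCR handle, an EcoP15I site and three riboguanosines at the 3′ end. Combine more than 100 ng of poly(A) RNA with 1.2 µM of each in 10 µl, and reverse-transcribe with PrimeScript II for 60 minutes at 42°C.

Next, hydrolyze the RNA and run three PCR cycles to make double-stranded cDNA. Notice that the modification stays in place: you use the modified oligo-dT primer and a biotin-TEG primer matching the TSO, each at 0.3 µM. Purify the product and give it 16 hours at 37°C with 10 units of EcoP15I in 50 µl. Capture on streptavidin, then ligate 100 pmol of adaptor bearing a degenerate two-base 5′ overhang.

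What is on the beads now? You can have fragments from both ends of the cDNA. You pick out the 5′ ends by amplifying for twelve cycles from the TSO handle and the ligated adaptor. Purify the band of about 97 bp and read 25 bases from the ligated adaptor.

Finally, align the tags, take the TSO-side end of each as a candidate start, cluster neighboring starts, and search the sequence around those clusters for your motifs.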